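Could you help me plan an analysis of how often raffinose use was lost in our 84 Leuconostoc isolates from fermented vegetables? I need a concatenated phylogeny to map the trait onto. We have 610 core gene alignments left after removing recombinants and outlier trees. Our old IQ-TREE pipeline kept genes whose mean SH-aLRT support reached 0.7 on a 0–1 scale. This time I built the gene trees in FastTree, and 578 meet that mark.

Rescore the genes in IQ-TREE before mapping any losses. FastTree's SH-like supports run much higher than SH-aLRT, so your inherited cutoff can admit nearly everything where IQ-TREE might keep about half.

Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` on each gene. Average all internal branch supports, zeros included, divide by 100, and apply 0.7. Build your trait-mapping tree from the genes that pass. If you must keep FastTree, recalibrate its cutoff against IQ-TREE on a sample and verify it on other genes, since that workaround is untested.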